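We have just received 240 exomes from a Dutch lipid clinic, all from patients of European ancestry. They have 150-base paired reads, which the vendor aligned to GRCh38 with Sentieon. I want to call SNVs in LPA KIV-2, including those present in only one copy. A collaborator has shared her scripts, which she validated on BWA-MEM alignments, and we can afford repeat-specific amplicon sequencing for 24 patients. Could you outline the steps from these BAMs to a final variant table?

Your most important step comes before her scripts: redo the genome alignment. Although Sentieon reimplements BWA-MEM, a vendor's pipeline can divide reads differently between KIV-2 and its near-identical neighbors. Realigning extracted reads to one unit preserves those mistakes, and can leave you with several times as many wrong or missed calls.

1. Get her exact aligner version, options, and reference file. Request FASTQs, or group each full BAM by read name and convert it to paired FASTQ. Remap every read to the whole genome, since an LPA slice already reflects the vendor's choices. The evidence is limited and does not separate software from settings or reference. If computing time is short, run a subset both ways and accept the vendor's files only if the calls match.

2. Predict KIV-2B carriage by counting LPA reads with a short motif covering the T allele at KIV-3 exon 1 position 86. Use a cutoff of the mean plus two standard deviations from known noncarriers with comparable sequencing. The marker suits your European patients but will misclassify some.

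3. Extract using strict repeat boundaries, without discarding multimapping reads. Take the entire repeat for patients above the cutoff. For the others, leave out the first-exon region of the KIV-2B unit, the third copy in transcription direction. It attracts misplaced reads in noncarriers, but carriers need it.

4. Realign to a single unit and call fractions down to about 1%. The calls will not identify the copy involved.

5. Include both subtypes among your 24 amplicon samples. For each subtype, count true positives, false positives, and false negatives, and compute F1 = 2TP/(2TP + FP + FN). Report your own values, because existing benchmarks are small and partly overlap the tuning samples.

6. Inspect exon 1 positions 14, 41, and 86. These KIV-2B variants should show similar fractions, and their presence in almost every patient would suggest misassigned reads.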